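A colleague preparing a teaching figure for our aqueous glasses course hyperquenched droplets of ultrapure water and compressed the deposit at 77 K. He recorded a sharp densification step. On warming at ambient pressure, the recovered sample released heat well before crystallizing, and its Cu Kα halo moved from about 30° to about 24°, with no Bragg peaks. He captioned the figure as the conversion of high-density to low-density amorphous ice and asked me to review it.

The sample contains no solute, and that makes his reading straightforward. A compression step, an exotherm and a halo shift become ambiguous when there is enough salt or glycerol to dominate the glass. Such a mixture can become mobile at nearly the temperature where water transforms, and it then imitates the transition just by shedding its densification. For a sample like that, I would ask whether the pressure-annealed dense state retains a separate, lower glass transition, and I would want diffraction through the change.

Here there is no concentrated solution to do the imitating. Pure water is the reference case, its conversion between the two amorphous ices is well established, and his halo positions fit those forms. The lack of Bragg peaks also shows that he has not mistaken crystallization for the event. I told him to keep the caption and use the figure without further runs.

Anyone extending the exercise to solutions should check the crossover for their own solute and preparation, because laboratories have reached mixed results on where it lies.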